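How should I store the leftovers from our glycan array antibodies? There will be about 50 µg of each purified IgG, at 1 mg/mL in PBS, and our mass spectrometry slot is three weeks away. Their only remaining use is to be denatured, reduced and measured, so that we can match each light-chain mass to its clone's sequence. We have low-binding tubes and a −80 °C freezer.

Storing a binding protein in bare buffer can change what it sticks to, probably through aggregation or partial unfolding. For IgG headed to a glycan array, freezing this way can create false hits despite normal size-exclusion traces. There you would add 0.2 M trehalose or 1% albumin first, and watch the artifact-prone spots.

Your leftovers may suffer the same damage, but it can only mislead a measurement that depends on folding or binding. You will unfold and separate the chains deliberately, and their masses won't have changed. Freeze the samples in PBS at −80 °C without additives, then denature, reduce and desalt them as usual.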